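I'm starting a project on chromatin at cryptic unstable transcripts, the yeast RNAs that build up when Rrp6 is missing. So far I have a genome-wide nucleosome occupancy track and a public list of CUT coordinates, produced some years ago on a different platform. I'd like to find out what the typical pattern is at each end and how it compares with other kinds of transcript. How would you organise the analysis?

Put your first effort into checking that the listed RNAs build up in your system. A modest share of stable transcripts, which have depleted 3′ ends, can make the entire class appear mildly depleted there.

Find or generate replicated, strand-specific RNA-seq for wild type and rrp6Δ, matched to your strain and conditions. Bring each library to ten million mapped reads by scaling, and average within genotypes. At each nucleotide, add one to both values and divide mutant by wild type. Count a sustained doubling or more as confirmation. An adequately covered RNA that does not rise is a doubtful CUT, although it is not proven stable. A barely covered one cannot be judged.

Make three occupancy curves, for everything, the confirmed and the unconfirmed, across unscaled 500 bp windows centred on each end. Overlay protein-coding genes and stable noncoding RNAs. Your typical pattern is the confirmed curve, provided it holds when you shift the threshold slightly.

You may find clear depletion only at starts, though the evidence for that is thin. Check your coordinates against independently mapped ends, because ragged termination can hide a real dip.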